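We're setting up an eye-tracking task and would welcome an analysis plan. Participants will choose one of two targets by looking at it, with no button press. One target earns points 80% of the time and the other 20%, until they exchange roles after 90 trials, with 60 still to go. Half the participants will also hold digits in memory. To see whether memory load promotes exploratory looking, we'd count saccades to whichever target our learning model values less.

Choosing by gaze leaves you with the ambiguity of any two-option reversal. Once the estimated values cross, each saccade to the previously preferred target scores as exploratory. A shift towards habit raises that score well after reversal in a basal ganglia model, which is reason to check here.

Start by calculating the load effect on the plateau before the exchange and near the end. This comparison has not been validated, but comparable increases point towards general randomness. An increase confined to the end, in runs on the old target, calls for fitting both habit and slow relearning.

The first thing to try is a choice trace. Start H at zero for each target and update H ← H + η(c − H), with c equal to 1 if chosen and 0 otherwise. Estimate η and fit P(old) = logistic(βΔQ + κΔH), using old-minus-new differences in value and trace. Compare models in which load changes κ, β or the value learning rate.

Then pass simulated participants with each of those changes through the full analysis. Unless it identifies which is which, present a "lower-value choice rate" and state the competing readings.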